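A separation undercounts the components of a mixture whenever two of them move alike. Large bacterial plasmids provide an example. Linear ones enter a pulsed-field gel, while circles stay in the well until an enzyme opens them. An opened circle may then settle exactly over a linear plasmid, leaving one band to represent two different molecules.

The following case can be worked from that principle.

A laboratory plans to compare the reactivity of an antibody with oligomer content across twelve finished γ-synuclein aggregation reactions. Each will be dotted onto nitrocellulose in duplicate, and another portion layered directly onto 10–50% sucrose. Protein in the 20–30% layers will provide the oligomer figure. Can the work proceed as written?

The plan treats the bottom of the tube as one species, just as the plasmid counter treats the band. Fibrils are the recognised component, but dense oligomers can lie with them in 50% sucrose. Reactions rich in these would be scored as oligomer-poor, and an antibody that recognised them might be rejected for apparently binding fibrils.

Plasmids can be distinguished by sequence, whereas these assemblies contain the same protein and need a physical distinction. Dense oligomers remain in the supernatant after 100,000g for 30 minutes in plain buffer. The laboratory should perform that spin first, quantifying fibrils by comparing supernatant with unspun reaction. It should then run the supernatant on the gradient at 113,000g for 4 hours. The correct oligomer figure is the soluble fraction multiplied by the share recovered below the monomer control's zone, bottom included.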